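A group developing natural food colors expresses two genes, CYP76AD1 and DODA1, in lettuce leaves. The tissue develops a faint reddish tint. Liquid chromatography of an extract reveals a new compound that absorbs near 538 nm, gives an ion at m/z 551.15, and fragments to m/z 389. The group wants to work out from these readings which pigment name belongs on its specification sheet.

Start with how the signal arises. The introduced enzymes can make betanidin, whose protonated ion is at m/z 389.10. Glucosylation adds 162.05, giving 389.10 + 162.05 = 551.15.

That sum contains no information about position. Betanin, the 5-O-glucoside, and gomphrenin I, the 6-O-glucoside, therefore have the same mass and lose the same sugar. They also share a chromophore, so both absorb near 538 nm.

Next, ask what chose the position. No glucosyltransferase was introduced, so a host enzyme did. In Nicotiana benthamiana, these two genes are expected to yield mainly gomphrenin I, probably through a host preference for position 6. That evidence is thin, and lettuce may behave differently, so neither name can be assumed.

It follows that identification needs a property that depends on position, such as retention time. Run both standards on C18, starting with 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes, and confirm separation. Add each separately to the lettuce extract. The standard that enlarges the peak without splitting it supplies the name.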